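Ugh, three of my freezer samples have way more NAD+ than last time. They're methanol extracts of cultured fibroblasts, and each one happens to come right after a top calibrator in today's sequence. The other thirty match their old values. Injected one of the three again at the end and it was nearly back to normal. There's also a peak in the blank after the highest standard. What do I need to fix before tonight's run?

You need to fix carryover from the top calibrator. The run order, the peak in the blank and the lower reinjection all point to it, so your three extracts are very likely fine.

Before tonight, I would do the following:

- Improve the needle wash, since the injector is the likeliest source. NAD+ is very polar and washes off poorly in strong organic solvent, so use fresh 90:10 water:methanol, prime the line, and lengthen the wash to 10 to 15 seconds. On HILIC, finish with a rinse close to your starting mobile phase.
- Reorder the sequence. Run calibrators from low to high, with two or three blanks after the highest and after any high QC.
- Drop the top calibrator if it is far above your samples, provided the remaining curve still covers them.

Then inject the top standard followed by three blanks from fresh vials. Aim for a first blank below 20% of the NAD+ area in your lowest calibrator, and below 5% of the usual internal standard area. Carryover should fall with each blank, whereas a constant peak suggests contaminated solvent or blank, which you should replace.

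If carryover persists, run the top standard and then a gradient with no injection, ideally with the injector bypassed. A peak there points to the column or downstream tubing, so extend the strong elution step, which is the aqueous end on HILIC. If that run is clean, backflush the needle seat and inspect the rotor seal for wear.

Should you run out of time, you can still go ahead using as many blanks as your test needed to come clean, plus one spare. Book the injector maintenance afterwards.

Rerun all three affected samples after a clean blank, including the one that came back nearly normal, and flag today's values as carryover. Use fresh aliquots if you have them, because a dirty needle can leave a little standard in the vial.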